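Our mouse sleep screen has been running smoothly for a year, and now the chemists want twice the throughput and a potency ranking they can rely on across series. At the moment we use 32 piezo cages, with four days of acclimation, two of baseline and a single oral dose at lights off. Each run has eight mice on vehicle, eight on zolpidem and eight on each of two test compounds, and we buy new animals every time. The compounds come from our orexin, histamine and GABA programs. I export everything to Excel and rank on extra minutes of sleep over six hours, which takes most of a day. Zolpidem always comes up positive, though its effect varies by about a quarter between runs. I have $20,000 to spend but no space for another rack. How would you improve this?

I would reuse the mice, dose twice a week, and rank on dose-response curves tied to exposure and checked by EEG/EMG. Ranking across series needs that check because piezo can score a still, sedated but awake mouse as asleep. The error varies by drug, so vehicle subtraction and larger groups won't remove it. It could flatter your antihistamines, and possibly the GABA compounds.

Your cages currently spend six days in seven on acclimation and baseline, so you don't need another rack.

- Keep each cohort for six to eight weeks, with an approved protocol amendment. Acclimate once, leave three or four days between doses, and rotate treatments in a balanced order. Check that sleep returns to baseline, allowing longer for compounds with long half-lives.

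- Use one weekly session to screen four compounds at six mice each, with four on vehicle and four on zolpidem. That doubles throughput. The smaller groups rely on each mouse's repeated baselines and pooled vehicle data, so check power against your past year's results first.

- Use the second session for hits, testing four half-log doses at six mice each. A single dose confounds potency with maximum effect, so report both the maximum and the dose that adds a fixed amount of sleep, say 30 minutes, with confidence intervals.

- Keep zolpidem as a quality check. Variation of a quarter is unsurprising with eight mice, and dividing by it would add noise. Include a reference for each mechanism in every cohort, such as suvorexant for orexin and doxepin for H1, though piezo can overstate doxepin's effect.

- Replace Excel with an R or Python script that fits treatment and baseline, with mouse and session as random effects. Report hourly sleep and latency too, because six-hour totals undersell short-acting compounds.

I'd budget roughly $3,000 for scripting, $9,000 for plasma and brain exposure on leads, and $8,000 for EEG/EMG on the best from each series, ideally through a core. Unbound brain concentration separates weak compounds from poorly delivered ones. Record EEG alongside piezo under vehicle and each lead, at your ranking doses given at lights off, and compare piezo minus EEG sleep across treatments. If that error differs, rank the leads on EEG total and NREM sleep. Until then, trust rankings mainly within series.

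Start with one cohort retesting four or five old compounds, repeating zolpidem at the beginning and end. If responses drift, shorten the cohort's use or lengthen the washout.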